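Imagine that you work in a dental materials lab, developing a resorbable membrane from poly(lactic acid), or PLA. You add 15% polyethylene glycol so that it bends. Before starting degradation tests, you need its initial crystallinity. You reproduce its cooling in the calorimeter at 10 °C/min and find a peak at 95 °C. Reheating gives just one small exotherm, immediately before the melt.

You will divide a measured heat by the heat for perfect crystals. But which crystals? At this temperature, α takes 106 J/g and α′ takes 81. Choose α′ wrongly and you overstate crystallinity by about 30%.

Experience with pure PLA pushes you toward that mistake. Yet this plasticizer allows α to develop below 100 °C. And although the exotherm does mark α′ turning into α, it carries no date stamp. Your own heating scan can quietly grow that α′.

So ask what formed at each stage, ideally with X-rays, since confirmation across formulations is sparse. Failing that, declare that you assume α on cooling and α′ for growth on heating.

Now integrate the specific heat above the liquid baseline, starting from the melt, and express it per gram of PLA. Call that H. Divide by Δhα = 45.7 + 0.74T − 0.0011T², with T in Celsius, and take the cooling maximum, Xα. Quote that, with its calibration, as your starting value. On reheating, any surplus H − XαΔhα, divided by Δhα − 24.8, counts crystals your membrane never had.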